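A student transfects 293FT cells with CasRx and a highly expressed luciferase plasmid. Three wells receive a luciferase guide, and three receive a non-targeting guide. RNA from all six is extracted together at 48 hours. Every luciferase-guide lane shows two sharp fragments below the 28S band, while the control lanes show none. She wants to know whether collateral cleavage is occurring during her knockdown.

Compare the targeting lanes with their controls, and read the fragments as collateral cleavage. The reasoning starts with target binding, which activates CasRx. Activated CasRx cuts bystander RNA, including rRNA, so fragments should follow the targeting guide. Handling damage would affect both groups.

Such bands mislead when used to rank different orthologs, because one may spare rRNA while damaging many messages. That comparison calls for an untargeted reporter. Here every well contains CasRx, so no difference between enzymes enters. The ordinary reading holds, and she can report guide-dependent collateral cleavage.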